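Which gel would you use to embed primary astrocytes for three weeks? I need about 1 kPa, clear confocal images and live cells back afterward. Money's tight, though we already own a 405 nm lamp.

I'd use GelMA at about 5% with 40 to 60% substitution. It's cheap, clear, digestible and works with your lamp.

Start with 0.05 to 0.1% LAP and 30 to 60 seconds at about 10 mW/cm². Cast 2 million cells/mL in layers 300 to 500 µm thick on methacrylated coverslips, which keep soft gels anchored for imaging. Batches vary, so measure stiffness after overnight swelling at 37 °C, and check whether your target is Young's or shear modulus, as they differ about threefold.

To recover cells, use 1 mg/mL collagenase at 37 °C for 20 to 40 minutes, pipetting gently with wide tips. Expect them to lose their processes.

The alternatives suit different priorities:

- Collagen I at 2 to 3 mg/mL is better if the astrocytes stay round or tolerate curing poorly, though it's usually softer, scatters more light and can contract.
- Thiolated hyaluronan with gelatin is more like brain matrix, but costs more.
- RGD alginate releases cells with citrate, sparing surface proteins, though process outgrowth is often limited.

Before committing many cells, pilot three cure times, checking viability on days one and seven, and keep cell-free gels for the full three weeks to confirm they last. If resting astrocytes matter, use serum-free medium with 5 ng/mL HB-EGF, because serum promotes reactivity in any gel.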